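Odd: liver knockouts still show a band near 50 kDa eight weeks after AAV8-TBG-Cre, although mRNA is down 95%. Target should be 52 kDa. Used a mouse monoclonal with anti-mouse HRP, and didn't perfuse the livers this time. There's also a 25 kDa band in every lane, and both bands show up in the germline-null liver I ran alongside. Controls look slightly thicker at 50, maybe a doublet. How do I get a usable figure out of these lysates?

Your extra bands are almost certainly endogenous mouse IgG. Unperfused liver carries plenty, and anti-mouse HRP detects its heavy chain at 50 kDa and light chain at 25 kDa. Their presence in the germline null argues against residual target, and the control doublet is probably your protein sitting just above heavy chain.

Rerun the same lysates with a light-chain-specific anti-mouse HRP, checking that it matches your primary's light chain, usually kappa. The 25 kDa band will remain, but the 50 kDa region should clear. Load 20 to 30 µg on an 8 or 10% gel and run it well down. Include the germline null, plus a duplicate strip probed with your old secondary alone. Both bands appearing without primary confirms the diagnosis.

A secondary that prefers native IgG, such as TrueBlot, also works if samples are thoroughly reduced and boiled. A validated rabbit primary with a cross-adsorbed secondary, or direct HRP conjugation of your monoclonal, should avoid both bands. Failing those, preclear lysates with protein G beads for an hour at 4°C, provided they aren't already in sample buffer.

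For the figure, use a fresh membrane, since stripping can leave old secondary behind, and show control, AAV-Cre and null together, normalized to total protein.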